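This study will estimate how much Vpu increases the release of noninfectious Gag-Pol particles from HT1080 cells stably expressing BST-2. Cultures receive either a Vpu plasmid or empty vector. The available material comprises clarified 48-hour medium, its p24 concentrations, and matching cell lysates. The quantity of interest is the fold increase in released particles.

Use pelleted p24, normalized to cellular Gag, for the primary Vpu-to-vector ratio. Equal volumes will be centrifuged for three hours at 23,000 g, and recovered pellet and supernatant antigen must together account for the input. Without Vpu, non-pelletable antigen may predominate, so a 5–8-fold rise in medium could accompany a particle rise nearer 20–40-fold. The unfractionated ratio will accordingly be reported as a probable lower bound. Because published evidence is mixed, the analyst should compare pellet-to-input fractions between arms. Conclusions will cover only the restriction that Vpu relieves.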